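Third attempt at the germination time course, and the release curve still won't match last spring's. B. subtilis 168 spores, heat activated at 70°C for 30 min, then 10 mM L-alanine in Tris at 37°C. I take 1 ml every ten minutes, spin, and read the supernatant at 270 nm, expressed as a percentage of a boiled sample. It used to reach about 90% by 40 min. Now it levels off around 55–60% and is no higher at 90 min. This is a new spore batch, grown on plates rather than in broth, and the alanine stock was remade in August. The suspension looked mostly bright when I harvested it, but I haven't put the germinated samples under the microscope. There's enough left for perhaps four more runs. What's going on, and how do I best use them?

The new batch is the likeliest cause, in one of two ways. Either about 40% of the spores aren't responding to alanine, since sporulation conditions affect germination, or they germinate well and your boiled reference is inflated by cells and debris from the plates. The alanine is a less likely culprit, because 10 mM is normally saturating, but it is easily replaced.

The microscope will separate these. Look at any leftover germinated samples, or germinate a few microlitres of stock for 60 minutes, and score 200 spores alongside an untreated sample. About 90% dark means the measurement is at fault, while 55 to 60% dark means the plateau is real.

If they are nearly all dark, wash the stock several times in cold water, using a density gradient if debris persists and you can afford the losses. Make a new boiled reference from the same suspension, with the cap sealed against evaporation. Background at 270 nm can differ between batches, so also read the supernatant of an unboiled aliquot without alanine, and subtract it from both the time points and the reference. That won't correct for other material released by boiling, so confirm the plateau by terbium fluorescence, which measures DPA specifically.

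If many stay bright, spend one run's worth on small tubes read at 0 and 60 minutes. Compare August alanine, fresh L-alanine, fresh alanine after activation at 75°C for 30 minutes, and AGFK (10 mM each of asparagine, glucose, fructose and KCl), also after 75°C. Use fresh Tris at last spring's pH, and include spring spores if any survive. Rescue by fresh alanine blames the stock, and rescue by extra heat means this batch needs more activation. If only AGFK works, try 10 mM L-valine, which uses the same receptor as alanine. Success there suggests that the spores' racemase is making inhibitory D-alanine.

Use the second run for a full curve under the best condition, and keep the last two for replicates. Following the fall in OD600 in 200 µl wells will stretch the stock much further. If nothing restores the response, make a broth batch by last spring's method, which you'll need anyway for a strict comparison.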